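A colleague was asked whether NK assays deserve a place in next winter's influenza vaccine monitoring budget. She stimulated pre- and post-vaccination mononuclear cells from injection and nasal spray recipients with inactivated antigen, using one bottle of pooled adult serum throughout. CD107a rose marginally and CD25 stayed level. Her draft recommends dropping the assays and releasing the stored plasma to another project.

Postpone that decision. Influenza IgG in the pool sustains both markers regardless of vaccination, and CD25 follows IgG and type I interferon without detectably requiring IL-2.

She should keep the plasma and compare each donor's before-and-after pair on the same baseline cells, reading CD107a separately for each vaccine. Injection can increase it, although reports conflict and she must check locally. She should also compare visits by IFN-γ in untreated and protein G-depleted serum from one lot, split by cytomegalovirus status. Those antibody and cellular results should determine the budget.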